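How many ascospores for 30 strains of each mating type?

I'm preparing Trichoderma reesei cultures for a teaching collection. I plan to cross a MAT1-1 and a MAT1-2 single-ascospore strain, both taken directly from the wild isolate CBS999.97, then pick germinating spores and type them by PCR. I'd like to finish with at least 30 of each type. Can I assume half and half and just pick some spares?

Best answer: Yes. Plan on 1:1 and pick about 80 viable isolates.

There is a T. reesei cross in which that assumption leaves you short. The mutagenized strain RutC30, crossed with the CBS999.97 derivative A2, gives only about a quarter MAT1-2 progeny. For that reason, other crosses with mutagenized, rearranged or divergent parents normally deserve a pilot of about 100 unselected progeny.

Both of your parents, however, come straight from CBS999.97. No mutagenesis or second lineage is involved. The isolate does carry a chromosomal rearrangement, but practical experience is that its own progeny segregate 1:1 for mating type, so you can skip the pilot.

1. Divide the number you want of each type by one half. That gives 60 isolates, which would supply 30 of each on average.

2. Add a margin, since an exactly even split is unlikely. To cover both types with about 95% assurance, choose N so that N/2 − 0.98 × √N is at least 30. At N = 80 this comes to just over 31.

3. Set up the cross, collect the discharged ascospores and spread them thinly enough that each germling can be lifted on its own.

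4. Transfer germlings to individual plates until you have 80 growing cultures. Spores that fail to grow don't count toward the total, so replace them as you go.

5. Type each culture by PCR. Include both parents as controls for the two products, along with a reaction without template. Repeat any blank reactions, and repurify any culture that gives both products.

6. Store 30 of each type, and hold the remainder until you know the stocks have recovered. If chance leaves you one or two short, pick a few more from the same spore suspension.

Go ahead with the even split and prepare plates for 80 cultures.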